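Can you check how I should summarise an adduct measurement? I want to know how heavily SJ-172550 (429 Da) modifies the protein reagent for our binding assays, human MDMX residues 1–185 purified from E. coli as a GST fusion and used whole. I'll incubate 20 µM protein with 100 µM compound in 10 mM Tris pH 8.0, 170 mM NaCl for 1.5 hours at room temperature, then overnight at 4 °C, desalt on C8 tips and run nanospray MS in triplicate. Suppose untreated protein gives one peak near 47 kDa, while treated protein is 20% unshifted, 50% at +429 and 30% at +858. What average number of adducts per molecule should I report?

I'll start with what goes into the tube. About 26 kDa of GST plus 21 kDa of MDMX matches the 47 kDa peak, so I am following the intact fusion. GST has cysteines and could carry some or even all of the adducts. That would matter if I were assigning sites to MDMX, but the assay reagent is the whole fusion, so adducts on the tag count too.

During incubation, the compound is in fivefold excess, and the observed modification consumes only about 22 µM of the 100 µM supplied. Desalting and spraying should remove free and most loosely bound compound. Could a reversible adduct also fall off, or modified protein be recovered or ionised differently? Brief, acidic desalting generally preserves thiol adducts, and adding under 2% to the mass is unlikely to change the response much. Even a 20% under-response of both modified forms would move the mean by only about 0.05.

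The shifts correspond to one and two whole compound molecules, giving (0 × 0.20) + (1 × 0.50) + (2 × 0.30) = 1.1. I would report an average of 1.1 adducts per GST–MDMX(1–185) molecule under these conditions, with 80% carrying at least one.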